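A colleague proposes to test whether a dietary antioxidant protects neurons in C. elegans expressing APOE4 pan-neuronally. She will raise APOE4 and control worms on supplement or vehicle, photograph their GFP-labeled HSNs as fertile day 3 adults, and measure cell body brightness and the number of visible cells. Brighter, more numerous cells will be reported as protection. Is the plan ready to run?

The four groups are right, but the readout needs changing. APOE4 dims the reporter, so an unseen cell may still exist. Brightness can also shift independently of egg-laying failure: deleting ptl-1 dims the soma without increasing internal hatching (bagging).

She should score the axon between soma and vulva, where bends accumulate during adulthood and track bagging. That is known for APOE4 and its partial rescue by ptl-1 deletion, so she must check it for a supplement.

All imaging groups should receive FUdR from mid-to-late L4, in case larvae distort the axon. On day 3, she should blindly score 80–100 strictly side-lying worms per group. A right angle or single ventral segment passes. An extra turn near 90°, an atypical stretch near 45° or an anterior hook fails. A chi-squared test compares the fractions.

Blebbing, beading and loss deserve a separate tally, with loss confirmed independently of GFP. She could try DIC first.

She should proceed with parallel fertile plates, and claim protection from morphology only if it ranks all groups, including supplement alone, as bagging does.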